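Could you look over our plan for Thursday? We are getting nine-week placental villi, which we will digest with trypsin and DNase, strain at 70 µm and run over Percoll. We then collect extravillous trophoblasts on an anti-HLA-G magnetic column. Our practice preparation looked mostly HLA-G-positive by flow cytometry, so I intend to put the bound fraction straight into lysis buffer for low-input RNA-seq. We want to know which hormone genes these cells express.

Add a size separation before lysis. Digestion sheds multinucleated syncytiotrophoblast fragments that stain weakly for HLA-G and can follow your cells through the strainer, gradient and column. Your cytometer may have gated them out or scored them positive. Each carries several cells' worth of RNA, rich in the very hormone transcripts you want to measure.

Elute into about 1 mL of cold buffer and keep it on ice. Examine a Hoechst-stained aliquot, counting several hundred objects as either small mononucleated cells or large bodies with nuclei sharing one cytoplasm. Spread the rest thinly in a dish and collect the small cells with a micropipette under the microscope. Pick some fragments separately as a reference.

Recount, and save an aliquot for HLA-G and hCGβ staining. Spin at 300 × g for 5 minutes at 4°C, wash in 1 mL cold PBS, spin again, aspirate and lyse.

Expect high HLA-G and MMP2, with CGB transcripts far below the reference. Evidence on how much carries over is thin, so inspect every preparation.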